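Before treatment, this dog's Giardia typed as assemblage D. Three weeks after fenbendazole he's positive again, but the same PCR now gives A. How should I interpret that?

My best bet is a mixed infection from the start, or a newly acquired assemblage A. The switch alone doesn't show fenbendazole resistance.

1. PCR often reports only the dominant assemblage or the one its primers favour, so suppressing D could have uncovered A. Check the original chromatogram for double peaks, though even clean D sequences at two loci can't exclude A, as both assays may miss it. Test both extracts with assemblage-specific PCR.
2. Reinfection fits too, since the prepatent period is only about one to two weeks. It's likelier if the A-specific PCR is positive only in the second extract.
3. Contamination or a sample swap is possible, especially if your positive control is A. Re-extract with a blank, repeat the PCR and type further loci (bg, gdh or tpi). If A repeats but these give D, he probably carries both.

If he's well, retreatment is usually unnecessary. If he has diarrhoea, retreat, bathe him and remove faeces promptly. Assemblage A can infect people, so advise handwashing and ask about vulnerable household members.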